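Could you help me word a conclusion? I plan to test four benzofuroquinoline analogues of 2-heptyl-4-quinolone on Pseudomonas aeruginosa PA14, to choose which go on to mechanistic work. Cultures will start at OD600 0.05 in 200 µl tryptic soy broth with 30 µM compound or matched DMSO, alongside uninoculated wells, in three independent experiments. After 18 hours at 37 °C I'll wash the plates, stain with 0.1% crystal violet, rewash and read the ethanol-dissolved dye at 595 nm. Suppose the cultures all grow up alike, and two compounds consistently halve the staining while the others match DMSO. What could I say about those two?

Let's imagine we pick those two, the follow-up goes nowhere, and we trace back to what fooled us. Crystal violet reports whatever stays attached after washing, so our first suspect is that the compounds simply gave us fewer bacteria. To halve staining that way, we'd expect a substantial growth deficit, yet our cultures grew alike. An early lag could hide behind equal final densities, but from OD 0.05 in rich broth, PA14 should be dense well before 18 hours. The delay would probably need to last hours, so this is an unlikely explanation, and growth curves during follow-up would reveal it.

Could the washing have fooled us? PA14 forms a ring and pellicle that can tear away, but accidental losses wouldn't keep picking the same two compounds across three experiments. If those compounds make the film easier to dislodge, we still have a real attachment phenotype.

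So we can take both forward and write: "At 30 µM, two analogues reduced attached PA14 biofilm biomass by approximately 50% relative to DMSO after 18 hours in tryptic soy broth, as measured by crystal violet staining, without a detectable effect on culture growth." Whether they act through quinolone signalling is the question for our mechanistic work.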